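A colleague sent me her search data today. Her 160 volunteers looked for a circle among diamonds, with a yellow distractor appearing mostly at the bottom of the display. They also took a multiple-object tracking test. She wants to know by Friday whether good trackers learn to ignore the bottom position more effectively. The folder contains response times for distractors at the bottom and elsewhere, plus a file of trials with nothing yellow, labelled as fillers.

I must load those fillers and control for capture. Her suppression score, S, is elsewhere minus bottom response time, and it tends to be larger in anyone whom yellow distracts badly. Tracking, Y, could correlate with it for that reason alone.

Using correct trials, I'll define capture, C, as elsewhere minus filler time. Half the elsewhere trials will go to each score, keeping their errors separate. She'll get intervals for the plain correlation and for (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Error in C leaves some confounding, so I'd rather compute this per posterior draw from a joint hierarchical model.

I also won't trust a single reliability figure, since a few extreme volunteers might be holding it up. On the odd-versus-even plot, my advance rule will flag squared minimum covariance determinant distances beyond 13.8. Everything gets run with and without those people, including both correlations and thousands of within-condition split halves corrected by 2r/(1+r).

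On Friday I'll say "learning" only if the association outlasts adjustment and exclusion. If reliability disappears, I'll explain that these data cannot settle her question.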